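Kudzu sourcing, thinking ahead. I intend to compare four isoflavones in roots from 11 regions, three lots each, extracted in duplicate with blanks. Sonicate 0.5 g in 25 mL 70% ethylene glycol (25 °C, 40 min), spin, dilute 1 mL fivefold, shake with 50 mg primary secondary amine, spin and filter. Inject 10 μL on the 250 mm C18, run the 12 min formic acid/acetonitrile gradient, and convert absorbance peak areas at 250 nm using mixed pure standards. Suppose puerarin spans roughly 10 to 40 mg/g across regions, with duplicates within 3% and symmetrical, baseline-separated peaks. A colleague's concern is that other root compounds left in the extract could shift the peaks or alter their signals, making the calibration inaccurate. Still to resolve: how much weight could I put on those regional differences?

I could put considerable weight on the large regional differences, provided the three lots within each region agree reasonably well. A fourfold span is far beyond what leftover root compounds are likely to produce in this assay.

My colleague's concern would carry more force with electrospray mass spectrometry, where co-eluting material can suppress or enhance ionisation. With UV detection, absorbances simply add, and separated puerarin in the mobile phase absorbs the same whether it came from a root or a standard. A small retention shift would barely change its area, and a large one would be obvious against the standards.

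For the matrix to create this spread, something absorbing at 250 nm would have to hide under the puerarin peak. The extraction and dilution turn 10 to 40 mg/g into about 40 to 160 μg/mL, or 0.4 to 1.6 μg injected, which gives strong peaks at a modest column load. To make the lowest region look like the highest, an impurity would need three times the signal of puerarin, normally the root's dominant isoflavone, while co-eluting so exactly that the peak stayed symmetrical. That is implausible. The injection represents only 40 μg of root, so there is also little material available to disturb retention.

Duplicates within 3% show that preparation and measurement scatter is tiny compared with the range, and every lot goes through the same extraction and clean-up. The lots are the true replicates for a region, so I will average the duplicates, plot all three lot values with each regional mean, and compare regions against lot-to-lot variation. The other three isoflavones get the same treatment.

For sourcing, a region consistently near 40 mg/g is clearly richer than one near 10 mg/g. I will shortlist the consistently high regions and treat close neighbours with overlapping lots as tied.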